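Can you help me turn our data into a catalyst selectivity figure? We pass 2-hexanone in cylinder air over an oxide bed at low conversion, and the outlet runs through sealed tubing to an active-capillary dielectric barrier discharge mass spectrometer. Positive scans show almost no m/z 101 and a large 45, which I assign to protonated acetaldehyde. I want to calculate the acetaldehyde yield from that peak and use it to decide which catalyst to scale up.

Hold off, because unreacted hexanone could be producing that 45. In very dry air, m/z 29, probably N₂H⁺, can protonate ketones hard enough to destroy nearly all MH⁺, mimicking collision-induced dissociation without collision energy. You would then count feed as product.

Bypass the catalyst and scan from m/z 10. Seeing 29 in the blank, and 45 from hexanone alone, supports this inferred mechanism. Then add water-bubbled air after the reactor, about three quarters of the inlet flow, and wait at least eight minutes. Recalibrate both compounds at constant humidity, subtract any remaining hexanone contribution to 45, and only then rank the catalysts.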